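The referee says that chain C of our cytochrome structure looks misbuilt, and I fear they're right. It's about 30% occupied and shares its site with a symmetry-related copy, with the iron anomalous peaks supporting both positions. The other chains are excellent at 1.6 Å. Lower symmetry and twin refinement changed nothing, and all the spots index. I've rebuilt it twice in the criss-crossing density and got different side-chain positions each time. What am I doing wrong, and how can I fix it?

You're probably just asking too much of the map. It shows two weak, superimposed copies, so rebuilding means borrowing density from both. Your checks point to static disorder, and with occupancy near one-third you can separate the copies in a temporary tripled cell.

1. Delete chain C and nearby waters, refine, and calculate a Polder map, since bulk solvent can obscure weak density. Place a copy of your best chain, using the iron peak, haem plane and helices as guides.
2. Triple the axis along which C, its mate and a vacancy can alternate without clashes, checking that your space group still reproduces the ordered lattice. Include each ordered chain three times by translation and C once, all fully occupied.
3. Reindex with REINDEX (3h, k, l for a) and extend your existing free flags to every reflection, measured or not. REFMAC5 then fills the missing map terms from the model, separating the copies.
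4. Rebuild in Coot, regenerating the translated chains each round and refining with NCS restraints.
5. Collapse to the original cell, deleting duplicates, with C, its haem and its waters at 0.33. Refine once against the original data, without repulsion between overlapping copies, and deposit that model.

Two-thirds of the supercell map terms are calculated, so errors can look convincing. Check geometry and rotamers every round, and difference density and Rfree after collapsing. Difference peaks repeat with the original cell, so assign them by chemistry and contacts. Check occupancy against iron anomalous peak heights, since it correlates with B.

If coherent difference density remains, try other starting orientations about the iron. If refinement drifts, keep a rigid-body model with donor rotamers, and say so.

Send the referee the supercell model and map coefficients, the anomalous map and Rfree with and without C. Describe the disorder, and base your structural conclusions on the other chains.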